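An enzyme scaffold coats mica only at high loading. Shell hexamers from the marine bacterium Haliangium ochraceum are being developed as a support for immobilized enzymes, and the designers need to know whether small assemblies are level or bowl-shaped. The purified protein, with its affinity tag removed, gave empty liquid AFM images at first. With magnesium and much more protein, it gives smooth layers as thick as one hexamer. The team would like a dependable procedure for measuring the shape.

An AFM height map records the shape a sheet adopts while attached to its support. Mica is negatively charged, so removing a cationic tag can abolish binding. Magnesium and heavy loading can restore it, but the resulting direct adhesion may flatten the sheet. A flexible tag probably holds the protein just above the surface, where it can bend. Your smooth layers therefore leave the question open.

1. Use protein that retains its histidine tag, linker and protease site. This matters most. Identify the tagged face, which will probably point down. Either terminus can anchor, but placement can affect solubility, and the evidence for curvature comes from C-terminal tags.

2. Prepare MES or phosphate buffer at pH 6.5 without divalent cations. Histidines gain charge and bind much better below pH 7.

3. Deposit 50–100 ng, aiming for islands with bare mica between them as a height reference. Coverage can rise abruptly. If nothing binds, lower the pH by half a unit or add a little protein before considering magnesium.

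4. Rescan over tens of minutes, up to about an hour, adjusting time and monovalent salt as needed. Avoid glutaraldehyde, which can disrupt sheets. Patches remodel, so do not average scans taken minutes apart.

5. Compare layer height with structural thickness. An excess of roughly a nanometer is consistent with tethering.

6. Take cross-sections through single patches and calculate slope = arctan(rim rise / horizontal distance). Relief well below one protein thickness argues against stacking, and bending in isolated islands argues against crowding.

7. If material allows, see whether curvature persists with another linker or a short lysine tag, and whether a related protein with the same tag stays flat.

Support comes from one protein family, and the effects of tag, magnesium and loading have not been separated. Some tethered proteins remain flat, and bending on mica does not establish bending in cells. Curved patches may not resolve into subunits, so keep direct adsorption for questions about packing alone.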